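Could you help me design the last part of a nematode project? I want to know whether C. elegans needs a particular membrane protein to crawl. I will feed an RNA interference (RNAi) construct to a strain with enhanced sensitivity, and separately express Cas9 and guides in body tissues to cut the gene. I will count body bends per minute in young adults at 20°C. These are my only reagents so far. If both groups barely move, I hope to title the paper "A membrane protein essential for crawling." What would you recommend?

Build the paper around null worms, which inherit a completely disabled gene. In fruit flies, strong RNAi and body-tissue CRISPR against pkm both leave adults stuck in their food, while inherited nulls are free of that problem. Whether worms are often misleading in this way is an open question, but if yours are, your title would be wrong despite two matching results.

First, request or make two independent null alleles and sequence them. One recipe that works in flies is germline CRISPR with four guides, keeping frameshifting deletions. Use your usual worm editing protocol to the same end, and allow several generations to establish the lines.

Second, grow the nulls beside both treated groups at 20°C and score them at the same age. Include the parental strains, empty-vector feeding and Cas9 without guides as controls. Count the motionless animals too, since picking only those that crawl would hide the defect.

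Third, let the nulls determine the claim. If both crawl badly, you can claim a requirement, ideally after restoring the gene and recovering movement. If they crawl normally, report that the protein is dispensable for crawling under your conditions, which leaves room for subtler roles.

Fourth, if the nulls and reagents disagree, apply each reagent to worms with and without a working gene. Keep the enhanced RNAi sensitivity the same on both sides, genotype so that only true nulls count as nulls, and compare each group with siblings that lack the reagent. Poor crawling that persists without a functional target is an artifact, and that verdict covers only the reagent tested. If it disappears, that points toward compensation in the nulls or, for CRISPR, a side effect of cutting sites they have lost.

For now, draft the results as "both treatments impair crawling," if they do, and start on the null lines this week.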